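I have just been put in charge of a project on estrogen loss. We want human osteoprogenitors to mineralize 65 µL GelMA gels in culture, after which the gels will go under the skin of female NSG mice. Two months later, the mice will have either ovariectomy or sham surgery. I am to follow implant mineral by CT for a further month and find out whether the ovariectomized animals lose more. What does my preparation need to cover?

The two-month wait stands out, because nothing in this plan sustains the mineral. In male NSG mice, such gels lose their signal within weeks and form no bone without BMP-2, so I could have nothing left by ovariectomy. Persistence in females is untested, and I will assume the same loss. I will scan a few gels without BMP-2 at baseline and weekly to the endpoint at a fixed threshold, expecting them to fade. Every gel in the ovariectomy and sham groups will get a starting dose of 22.5 µg BMP-2 in 40 µL fibrin glue at implantation.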